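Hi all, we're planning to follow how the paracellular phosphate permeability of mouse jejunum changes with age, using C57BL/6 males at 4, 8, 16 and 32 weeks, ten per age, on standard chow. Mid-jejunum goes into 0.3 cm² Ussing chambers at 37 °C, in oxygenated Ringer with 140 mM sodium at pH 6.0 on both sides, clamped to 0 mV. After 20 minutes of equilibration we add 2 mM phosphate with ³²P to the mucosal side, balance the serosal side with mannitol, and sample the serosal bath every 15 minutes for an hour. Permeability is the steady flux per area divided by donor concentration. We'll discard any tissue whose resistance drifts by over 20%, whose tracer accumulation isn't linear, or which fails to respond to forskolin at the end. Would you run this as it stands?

The calculation gives paracellular permeability only if nearly all the tracer crosses between cells, so I need to see what else could affect the flux. Clamping to 0 mV removes the electrical driving force, and mannitol balances the osmotic one. Backflux should be negligible with so little tracer on the serosal side. Mouse jejunum deteriorates in chambers, but eighty minutes is reasonable, and the resistance, linearity and forskolin criteria cover that.

That leaves transport through the cells. I would be measuring in the absorptive direction, in living tissue, with 140 mM sodium available to drive NaPi-IIb and the PiT carriers. Does pH 6.0 silence them? I cannot rely on that, since sodium-dependent phosphate transport persists at mildly acidic pH. Does 2 mM phosphate swamp them? It is well above their typical half-saturation concentrations, but saturation only caps their flux and does not make it small relative to the leak. Carrier flux would also be linear and would pass every exclusion criterion.

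In adult mice, active absorption is concentrated in the ileum, so the jejunal contribution may well be minor. But age is the variable here, and NaPi-IIb expression is generally higher in young, growing animals. The four-week group could therefore carry an extra transcellular component, whose decline would look like junctions tightening with age. I do not know how large it would be, but I am confident this design could not separate the two.

Removing sodium would suppress the carriers, but could also alter the junctions and would compromise the forskolin response. Reversing the gradient avoids both problems, since passive flux at 0 mV should be symmetrical while these carriers favour absorption.

So I would change it before running. I would mount an adjacent segment from each mouse with phosphate and tracer on the serosal side and mannitol on the mucosal side, and use that serosal to mucosal flux as the paracellular estimate.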